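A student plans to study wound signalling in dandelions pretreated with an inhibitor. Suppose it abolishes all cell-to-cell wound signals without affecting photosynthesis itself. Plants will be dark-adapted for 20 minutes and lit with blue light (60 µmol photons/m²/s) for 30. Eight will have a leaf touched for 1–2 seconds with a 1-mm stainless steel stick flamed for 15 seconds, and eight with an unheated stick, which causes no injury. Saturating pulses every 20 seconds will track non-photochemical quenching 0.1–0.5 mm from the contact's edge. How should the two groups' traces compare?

Non-photochemical quenching depends on the thylakoid proton gradient and the condition of photosystem II, both of which respond directly to heat. Heat moves through wet tissue with a diffusivity of roughly 0.14 mm²/s, so it spreads about 0.5–1 mm in 1–2 seconds. Flamed steel will probably be at several hundred degrees, while photosystem II starts to suffer at around 40–45 °C.

Could conduction alone therefore mimic a wound signal? At 0.1–0.5 mm it easily could. The whole measuring zone lies within its reach, and the inhibitor cannot stop it.

The two groups should therefore differ even with signalling abolished. Unheated controls should stay near their pre-touch level. Heated leaves should change within the first few pulses, most likely showing higher apparent quenching, strongest near the contact. The tissue cools quickly, but injury can persist for minutes or longer, and values from killed cells will be meaningless.

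To test signalling, the student should measure several millimetres away, confirm that the temperature there stays steady, and compare plants with and without inhibitor.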